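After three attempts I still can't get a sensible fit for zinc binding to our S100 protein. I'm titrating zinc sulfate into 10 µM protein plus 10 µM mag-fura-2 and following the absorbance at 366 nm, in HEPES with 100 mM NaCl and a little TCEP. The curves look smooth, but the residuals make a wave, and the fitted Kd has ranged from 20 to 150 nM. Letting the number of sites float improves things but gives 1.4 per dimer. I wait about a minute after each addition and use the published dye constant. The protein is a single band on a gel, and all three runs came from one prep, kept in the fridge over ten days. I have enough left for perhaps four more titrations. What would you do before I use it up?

Check the protein's free thiols first. If your S100 binds zinc through cysteines, oxidation over ten days could explain both the wandering Kd and 1.4 sites, especially if the later runs looked weaker.

1. Desalt a little to remove TCEP, then run Ellman's assay and a nonreducing gel. If it is oxidised, treat the stock with fresh 2 mM TCEP, desalt and freeze aliquots. Recheck the concentration and, if possible, residual zinc, since either can lower the apparent site count.
2. Titrate dye alone in the same buffer, treated with Chelex because calcium binds both dye and protein. The breakpoint gives the true dye concentration, though 10 µM is too concentrated to measure its roughly 20 nM Kd.
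3. Refit your existing curves together with full mass balances, dilution correction and two stepwise constants per dimer, allowing each run its own active fraction. Unequal or cooperative sites could explain the wave.
4. Spend one titration checking equilibration, following several additions for 10 to 15 minutes. One minute may be too short, and the curve would still look smooth. Record spectra to check the isosbestic point.

Then run two titrations at different protein concentrations with the wait you established, keeping the last in reserve. If the protein fills almost entirely before the dye responds, use that one with a tighter competitor such as quin-2.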